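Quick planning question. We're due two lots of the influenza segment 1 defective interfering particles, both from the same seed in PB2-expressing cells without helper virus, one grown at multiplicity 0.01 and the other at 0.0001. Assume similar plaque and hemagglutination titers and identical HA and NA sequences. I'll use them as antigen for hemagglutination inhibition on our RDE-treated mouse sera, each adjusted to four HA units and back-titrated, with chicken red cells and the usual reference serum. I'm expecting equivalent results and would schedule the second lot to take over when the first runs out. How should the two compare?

Hemagglutination inhibition measures how much serum prevents a fixed agglutinating dose from linking red cells. For the lots to differ, passage multiplicity would have to change either what antibodies recognise or how much antigen makes up four HA units.

Multiplicity can certainly change the genetic composition of a harvest. In complementing cells, the segment 1 defective particle propagates like a virus, and the higher multiplicity could favour additional deletions in other segments. Lots could then differ in interfering potency. This assay requires no replication or interference, however, and particles with further deletions still carry surface HA. Similar plaque and hemagglutination titers also argue against a large shift in the proportion of noninfectious particles.

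Adaptive changes in receptor binding or antigenicity would be more relevant, as would NA variants that agglutinate red cells themselves. Identical HA and NA sequences largely remove those concerns. Growth in the same cells should give similar glycosylation, and the shared seed makes a major difference in particle shape unlikely. RDE treatment deals with nonspecific serum inhibitors equally for both lots.

The remaining assumption is that equal agglutinating doses need similar amounts of antibody. Back-titration checks the dose, and the reference serum directly checks sensitivity to inhibition, so a meaningful discrepancy from aggregation or free HA would probably be noticed by the controls already planned.

The two lots should, with high confidence, give equivalent titers, generally within one twofold dilution and without a consistent shift in either direction. Go ahead with the second lot when the first runs out, applying the usual back-titration and reference serum acceptance criteria.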